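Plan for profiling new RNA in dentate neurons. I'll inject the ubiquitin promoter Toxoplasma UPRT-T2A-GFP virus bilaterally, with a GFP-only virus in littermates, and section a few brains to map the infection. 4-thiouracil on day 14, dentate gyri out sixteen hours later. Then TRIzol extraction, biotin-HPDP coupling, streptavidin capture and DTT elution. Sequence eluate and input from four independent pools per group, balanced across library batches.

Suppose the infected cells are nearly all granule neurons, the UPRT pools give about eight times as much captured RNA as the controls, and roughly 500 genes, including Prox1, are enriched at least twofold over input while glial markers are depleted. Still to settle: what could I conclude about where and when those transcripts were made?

UPRT converts 4-thiouracil into a nucleotide that enters RNA during transcription. Mouse cells do this poorly on their own, so labelling depends on both the enzyme and the substrate being present.

Could the T2A-GFP attachment leave green cells with too little working UPRT? Ribosomal skipping leaves a short peptide tail on the enzyme, and fluorescence alone doesn't demonstrate activity. However, a seriously impaired enzyme would give yields near those of the GFP-only controls. Eightfold more captured RNA shows that it works well enough, with background making up roughly an eighth of the eluate. Any modest loss of activity would reduce yield without changing which cells carry the enzyme.

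The sections place the infection almost entirely in granule neurons, even though the ubiquitin promoter is not cell-specific. Prox1 enrichment and glial depletion independently support that origin. Timing is set by the substrate, since RNA completed before dosing cannot acquire the label. Enrichment over input reflects both cell of origin and turnover, so these genes need not be exclusive to granule neurons or newly induced.

I could conclude that the captured copies of these roughly 500 transcripts were made predominantly in infected dentate granule neurons, during the sixteen hours between giving 4-thiouracil on day 14 and dissection.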